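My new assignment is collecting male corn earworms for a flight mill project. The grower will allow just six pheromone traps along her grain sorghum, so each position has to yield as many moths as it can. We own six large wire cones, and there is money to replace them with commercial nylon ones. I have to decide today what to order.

A pheromone trap's catch depends partly on its brightness, apparently because males steer by sight even at night. Our gray wire would therefore waste scarce positions. White nylon should do better, but wire dressed in white cheesecloth may beat even that, although the evidence there is slim. I'll order cheesecloth and fit it around the cones and collectors without blocking either passage. Since the improvement ranges from modest to severalfold, I'll initially leave three traps bare, pair each with a dressed one, bait them alike and exchange their places every night to compare catches.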